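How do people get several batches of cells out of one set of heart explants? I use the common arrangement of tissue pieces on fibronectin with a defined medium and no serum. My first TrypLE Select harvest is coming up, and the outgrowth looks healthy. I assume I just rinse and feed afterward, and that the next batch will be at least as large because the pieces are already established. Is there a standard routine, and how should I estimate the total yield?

Add one thing to that routine: give the dish fresh fibronectin after every harvest from which you expect regrowth.

Roughly seven minutes in TrypLE seems to be enough to take the coating off. Serum would bring new attachment proteins, but your medium may not, and you should not rely on matrix left by the cells. The pieces can go on shedding cells that ball up or crawl back inside, so a good first batch may be followed by very poor ones. Extra rinsing cannot fix that.

Start by drawing off the medium and rinsing with calcium- and magnesium-free saline. Incubate in 1× TrypLE Select at 37°C just until the outgrowth comes loose, up to seven or eight minutes. Dilute and recover the cells, then gently rinse away the remaining enzyme without moving the pieces.

Now cover both plastic and tissue with fibronectin at 10 µg/mL in saline and leave it for 30 minutes. For a 100 mm dish, try 5 mL at 37°C. Swap it for complete medium and put the dish back in the incubator. You can instead add 10 µg/mL fibronectin directly to the fresh medium.

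Repeat when the cells approach confluence. Expect about a week, or as little as two to five days if you maintain 5% oxygen and 37°C even during handling. Aggregates surrounded by bare plastic suggest poor attachment, particularly if time-lapse shows cells leaving the tissue and returning.

This advice rests on sparse evidence, the stripping is inferred, and cultures in ordinary incubators may not suffer at all. There is no dependable multiplier for total yield. To get your own, share equal masses from several donors among feeding alone, recoating and fibronectin-supplemented medium, then compare viable cells per milligram and second-to-first harvest ratios. If you skip recoating, budget for just one batch.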